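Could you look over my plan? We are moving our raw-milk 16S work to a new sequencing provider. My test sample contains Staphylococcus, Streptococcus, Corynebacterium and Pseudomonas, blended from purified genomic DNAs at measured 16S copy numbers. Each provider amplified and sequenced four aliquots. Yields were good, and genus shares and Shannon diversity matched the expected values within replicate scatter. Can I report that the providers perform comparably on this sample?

Rejecting this result for incomplete lysis would blame a step your test never involved. That concern arises with intact milk bacteria, where beating without prior enzyme digestion can underrepresent staphylococci and streptococci despite good yields. You set your proportions using DNA that was already purified, so cell walls cannot have altered them. Go ahead and report the agreement in amplification and sequencing, showing observed and expected shares with their scatter. Evidence on extraction bias is mixed between labs, so check that separately on whole cells whenever you validate an extraction.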